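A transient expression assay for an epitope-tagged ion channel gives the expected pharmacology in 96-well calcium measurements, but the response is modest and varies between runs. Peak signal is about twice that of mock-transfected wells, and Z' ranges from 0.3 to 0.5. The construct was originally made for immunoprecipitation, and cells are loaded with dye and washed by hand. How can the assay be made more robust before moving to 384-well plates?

I would switch to a no-wash calcium dye and stop transfecting afresh for each run, since hand washing and variable expression are the likeliest sources of noise.

- Compare tagged and untagged channels in the same vector first. A tag chosen for immunoprecipitation can reduce trafficking or gating while leaving pharmacology intact.
- Make an inducible stable line from the better construct, choosing clones by function. If time is short, freeze one large transfection as assay-ready aliquots, or use BacMam for adjustable expression.
- Load a no-wash kit such as Calcium 6 for one to two hours, using an automated dispenser. Add 2.5 mM probenecid if the cells export dye, as CHO cells do, after checking that it doesn't affect your channel.
- Try 2 to 5 mM extracellular calcium to widen the window, and screen inhibitors at about the agonist EC80.

Check which term limits Z': scattered replicates call for better handling, whereas tight but small responses call for better expression.

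For 384-well plates, start with 10,000 to 15,000 cells per poly-D-lysine-coated well, and rest plates for 30 minutes at room temperature after seeding to reduce edge effects. Move over once Z' is around 0.6 on three separate days with stable reference potencies, because miniaturising often costs a little performance.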